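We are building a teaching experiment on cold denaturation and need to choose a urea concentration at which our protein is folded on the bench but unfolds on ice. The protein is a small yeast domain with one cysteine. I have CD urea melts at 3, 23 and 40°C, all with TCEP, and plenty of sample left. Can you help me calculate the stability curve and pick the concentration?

Denaturant melts yield ΔCp only through the bend in ΔG against temperature, so the coldest measurement has great influence. If apparent ΔG stops declining there, the fitted ΔCp is too small and your predicted folded fractions are unreliable. Your three temperatures will fit exactly either way.

Such a plateau occurs below 15°C in wild-type E. coli RNase H, where it requires one cysteine yet persists in reductant. Its mechanism and generality are unknown, so your cysteine alone proves nothing. Check as follows.

1. Extend the series to duplicates at 3, 9, 16, 23, 29, 35 and 40°C. Use the exact classroom construct, because a cysteine-free substitute could hide the behavior.

2. Leave chilled samples overnight or longer. Should heated samples aggregate, cut their incubation, verifying that midpoints at different times match to about 0.1 M.

3. Working in kelvin, fit the warmer data to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Stability peaks at Ts, where the unfolding enthalpy is ΔHs.

4. Make the decisive comparison between the cold measurements and that extrapolation. Set aside and report any range that departs systematically by more than replicate and prediction errors allow. With a plateau, successively dropping cold temperatures raises ΔCp until it settles. Restore all points that agree.

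5. Include a thermal melting temperature as ΔG = 0 only when unfolding reverses, with around 80% or more of the signal returning.

6. Bootstrap within temperatures for uncertainty. Examine residuals and cutoff sensitivity too, since resampling misses model bias.

Then calculate ΔG(T, urea) = ΔG(T) − m[urea], using the denaturant slope m appropriate to each temperature. Seek a concentration giving a clearly positive value on the bench and a negative one on ice. If you found a plateau, the two-state prediction is untrustworthy within it, so test candidate concentrations directly on ice before writing the lesson.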